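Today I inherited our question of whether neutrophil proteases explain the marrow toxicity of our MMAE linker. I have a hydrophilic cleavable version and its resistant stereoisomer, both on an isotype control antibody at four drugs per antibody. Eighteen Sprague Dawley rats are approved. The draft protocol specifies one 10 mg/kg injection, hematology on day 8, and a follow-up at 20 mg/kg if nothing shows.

I think this draft could hand me a false negative. First-week suppression seems to follow hydrophobicity, which my isomers should share, whereas cleavage appears to do its damage cumulatively. If day 8 is quiet, I should keep dosing before considering escalation.

I will amend the protocol to give six rats each vehicle, cleavable or resistant conjugate, at 10 mg/kg intravenously on days 1, 8, 15 and 22. I want neutrophils and reticulocytes before the second and fourth injections and on day 29, with the late contrast between conjugates declared primary. Sternum and femur come out that day for myeloid and erythroid grading.

I also need to verify matching hydrophobicity, plasma binding and antibody exposure. Extra free MMAE in the cleavable arm would be consistent with cleavage.

Counts that start together and then part, with histology agreeing, would support our idea, though without naming the protease. A big early gap sends me back to binding and clearance. If both arms crash, I lower the dose. The evidence for this schedule is thin, and I cannot assume fewer doses would do.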